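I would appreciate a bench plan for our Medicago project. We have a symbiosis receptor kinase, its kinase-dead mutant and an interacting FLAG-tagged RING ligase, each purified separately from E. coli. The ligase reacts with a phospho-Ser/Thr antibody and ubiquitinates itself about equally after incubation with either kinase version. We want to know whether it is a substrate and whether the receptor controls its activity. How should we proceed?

Matching lanes can arise when the bacterium's own Ser/Thr kinases modify a protein during expression. The ligase then enters your assay with sites filled and perhaps its activity already raised, leaving the receptor little to change. The evidence for this is narrow and qualitative. Intact mass spectrometry showing unmodified ligase would let you skip pretreatment. Otherwise, start with these conditions.

1. Dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed for solubility. Set aside an untreated aliquot.
2. Establish the baseline, on which everything else depends. Add lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C. Try increasing doses and use one at which the signal has bottomed out. Take a mock lacking phosphatase through the whole procedure.
3. Repurify so that phosphatase cannot undo the next reaction. Alternatively, put orthovanadate in all tubes after confirming that the kinase and ubiquitination enzymes tolerate it. Protect the RING domain by avoiding heat and EDTA.
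4. Incubate dephosphorylated ligase with each receptor version for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ (or the receptor's preferred metal), 1 mM DTT and 0.2 mM ATP.
5. Blot the untreated, mock, dephosphorylated and both receptor-treated samples. Calculate phospho-signal divided by FLAG signal.
6. Assay equal ligase amounts for auto-ubiquitination. Check whether the receptor acquires ubiquitin, since that would exaggerate the ladder.

Phosphorylation probably promotes activity if both measurements drop relative to the mock and rebound only with active receptor. Without the rebound, you cannot exclude damage. Activity that persists after verified stripping does not require phosphate in this assay. If the signal never drops, consider antibody cross-reactivity or buried sites.

Before claiming an absolute requirement, confirm the sites by mass spectrometry and mutagenesis. Regulation in roots needs its own experiments.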